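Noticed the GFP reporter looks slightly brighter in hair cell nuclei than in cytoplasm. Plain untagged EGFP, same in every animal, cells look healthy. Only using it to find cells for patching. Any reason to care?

No, that's normal. At about 27 kDa, untagged EGFP is small enough to diffuse through nuclear pores, and nuclei often look a little brighter because the cytoplasm is crowded with organelles that exclude it. With healthy cells and the same pattern in every animal, go ahead and patch.

Just keep the blue light brief to limit phototoxicity: find your cell by fluorescence, then switch to transmitted light for the approach.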